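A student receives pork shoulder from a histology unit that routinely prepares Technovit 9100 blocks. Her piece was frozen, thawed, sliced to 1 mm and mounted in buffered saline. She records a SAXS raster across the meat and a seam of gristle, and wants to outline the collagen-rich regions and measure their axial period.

Question 1. What is the usual approach, and where is its flaw?

Answer. One maps collagen by its meridional peaks at native positions. This assumes that preparation has preserved them. In formalin-fixed muscle embedded in Technovit 9100, they can disappear altogether, although the more delicate myofibril lattice still gives peaks at about 1.4 times native q.

Question 2. Does that flaw affect her sample?

Answer. It does not, because her piece never entered resin. Freezing and thawing leave collagen peaks near native, so she can outline the seam by their intensity as usual. Her muscle peaks may be weak, with a raised intensity ratio, but that does not prevent collagen mapping.

Question 3. How should she obtain the period?

Answer. She should sum meridional profiles over the seam and locate the fifth and sixth orders near 0.47 and 0.56 nm⁻¹, avoiding the third because muscle scattering can overlap it. She then fits both orders with a background at each pixel and calculates D = 2πn/q, expecting about 64–67 nm.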